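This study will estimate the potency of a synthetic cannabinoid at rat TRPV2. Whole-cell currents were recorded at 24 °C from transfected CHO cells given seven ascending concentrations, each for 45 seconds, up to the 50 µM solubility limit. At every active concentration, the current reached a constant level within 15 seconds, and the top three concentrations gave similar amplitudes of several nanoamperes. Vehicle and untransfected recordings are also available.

We will fit the existing room-temperature recordings directly. Weak, poorly soluble agonists can produce TRPV2 currents that are too small and slow for a steady-state curve, and such cases call for an agonist-free heat ramp to about 60 °C followed by recording at 42 °C. Here the currents are large and settle within the first third of each application, so heating is unnecessary.

For each cell, we will average the last five seconds at each concentration and subtract the pre-agonist baseline. We will fit I = Imax/[1 + (EC50/c)^h], in which c denotes concentration and h the Hill coefficient, analyzing −100 and +100 mV independently. Agreement among the three highest concentrations means that the maximum is constrained within the soluble range.

Vehicle recordings will be examined for drift, and untransfected cells for background current. We will inspect residuals and summarize log EC50 across cells with a 95% confidence interval. The result will be reported as an apparent EC50 at 24 °C for each voltage.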